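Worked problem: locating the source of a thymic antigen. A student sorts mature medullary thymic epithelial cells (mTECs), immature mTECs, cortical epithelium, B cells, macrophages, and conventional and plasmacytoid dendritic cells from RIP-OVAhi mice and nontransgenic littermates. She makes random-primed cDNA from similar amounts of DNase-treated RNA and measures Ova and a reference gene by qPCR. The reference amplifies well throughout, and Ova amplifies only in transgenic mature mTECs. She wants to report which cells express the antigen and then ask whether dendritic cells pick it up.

The ordinary analysis is sufficient here. Extra work becomes necessary when a supposedly restricted transgene appears in unexpected cells. In RIP-mOVA thymus, for example, qPCR detects Ova across several antigen-presenting subsets, including dendritic cells, despite the shared insulin promoter. One possible explanation is antisense RNA, which random primers copy along with the message. Restriction therefore has to be measured in each line.

This student has measured it, and only mature mTECs are positive. Copying both strands can add signal, but it does not explain away a negative. Her dendritic cells have no detectable Ova RNA of either orientation, so separating the strands would add little. She should proceed as follows.

1. Confirm that the no-template, no-RT and nontransgenic wells are clean and that the mTEC reaction gives a single product of the expected size.
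2. Run a dilution series to check that both assays amplify with close to full efficiency and to establish the detection limit.
3. Calculate ΔCt as Ct(Ova) − Ct(reference) for each positive sample. Subtract the mean mature mTEC ΔCt to obtain ΔΔCt, and report 2^(−ΔΔCt).
4. List the other populations as not detected, giving the limit. Do not turn blank wells into expression values by assigning them an arbitrary Ct.
5. Culture freshly sorted, highly pure dendritic cells with OVA-specific T cells without adding peptide. Use nontransgenic dendritic cells as the negative control and peptide-pulsed cells as the positive control.
6. Measure T cell activation or proliferation, and repeat with independent sorts.

If dendritic cells lacking the transcript stimulate the T cells above background, she can conclude that they acquired the antigen. Her report should mention that this line makes secreted OVA, since a membrane-bound antigen may travel differently.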